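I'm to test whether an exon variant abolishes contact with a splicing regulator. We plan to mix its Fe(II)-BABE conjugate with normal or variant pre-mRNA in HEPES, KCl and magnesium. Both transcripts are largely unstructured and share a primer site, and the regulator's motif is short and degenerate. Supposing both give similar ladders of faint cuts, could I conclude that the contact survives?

Unequal priming isn't much of a worry, since the primer site is identical. I'm more bothered by giving a permissive binder a whole bare molecule to explore. Signal from many incidental sites can swamp a change at any one of them. My transcripts share nearly all their weak sites, so their ladders could match even if the important contact were gone. I might wrongly declare binding unaffected.

I first need a distinct cut on the normal RNA. Dilute nuclear extract can improve the contrast, probably because competition from its proteins matters more than the radicals it absorbs. The benefit isn't assured, so I'll probe with and without 9% extract plus 1 mM ATP and 20 mM creatine phosphate, using 0.1 µM RNA and 0.9 or 1.2 µM conjugate. Once a band reproducibly reaches twice its intensity in the matching mock-conjugated cysteine-free control, I'll ask whether the variant loses it.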